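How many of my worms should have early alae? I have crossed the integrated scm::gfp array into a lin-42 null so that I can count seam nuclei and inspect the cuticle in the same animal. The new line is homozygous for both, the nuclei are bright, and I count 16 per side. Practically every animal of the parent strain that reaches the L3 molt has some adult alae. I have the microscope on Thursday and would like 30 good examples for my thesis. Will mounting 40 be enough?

Probably not. Expect almost no precocious alae in that line, because scm::gfp can nearly erase this phenotype in a lin-42 null. The parent's penetrance does not carry over. Your count of 16 offers no reassurance, since seam number stays normal while the alae disappear.

For Thursday, photograph alae in the unmarked parent by DIC, and use the green line for counting nuclei.

If you need both in one animal, try elt-5::his-24::mCherry, which appears to leave the phenotype largely intact. Avoid mlt-10::gfp, which also suppresses strongly. All three are hypodermal, so expression pattern cannot tell you which is safe.

The evidence covers only one null allele, so check whichever line you choose against its unmarked parent. Hatch both onto food at low density, because starvation also suppresses lin-42. Plate more than four times what you need, as most arrest young. At the L3 molt, classify alae as absent, partial or complete, then compare the any-alae and complete-alae fractions with Fisher's exact test. About 20 animals per strain will expose a gross loss.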